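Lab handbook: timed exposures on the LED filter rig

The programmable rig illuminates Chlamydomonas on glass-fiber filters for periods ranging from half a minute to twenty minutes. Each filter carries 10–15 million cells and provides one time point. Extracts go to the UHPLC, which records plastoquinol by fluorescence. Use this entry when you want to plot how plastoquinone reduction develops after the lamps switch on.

1. Grind each filter in dry-ice-cold ethyl acetate with its light still on, because shading changes the redox state.
2. Split the extract and treat one half with 5 mM NaBH₄. The untreated-to-treated signal ratio, F, gives the reduced fraction of all plastoquinone. Plot this first, because it assumes nothing about pool size.
3. Obtain F_ox from ten minutes above 700 nm at 50 µmol m⁻² s⁻¹, and F_red from 30 seconds of white light at 2,000 µmol m⁻² s⁻¹. Check them with 20 µM DCMU and 5 µM DBMIB respectively. Repeat for each strain and growth condition, since references can shift.
4. Let the curve cross F_red, even after a successful DBMIB check. Brief light reaches only readily accessible quinone, about half the total being reduced, while five moderately lit minutes can give two-thirds.
5. Label 100 × (F − F_ox)/(F_red − F_ox) as an index and leave it uncapped, because truncating at 100% creates a false plateau.
6. Track total plastoquinone per cell to check for synthesis, because exchange with storage is only the probable explanation for the extra reduction.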